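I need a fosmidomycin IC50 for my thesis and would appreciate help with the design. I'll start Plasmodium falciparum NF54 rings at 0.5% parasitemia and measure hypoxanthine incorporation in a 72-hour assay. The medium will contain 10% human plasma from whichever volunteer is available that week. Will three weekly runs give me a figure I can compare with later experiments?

Settle on one donor first. At just 10%, plasma provides salvageable lipid, likely geranylgeraniol, that weakens fosmidomycin's effect. Expect an IC50 around threefold lower once the lipids are removed.

Make each weekly run a pair, with that donor's whole plasma beside the same plasma delipidated, dialyzed and supplemented with palmitate, oleate and cholesterol. Share the red cells and give each medium untreated controls. Some salvage survives delipidation, as it does in lipid-rich albumin, so neither represents zero. Present the IC50s separately, and freeze enough of that lot to run your later experiments at 10% too.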